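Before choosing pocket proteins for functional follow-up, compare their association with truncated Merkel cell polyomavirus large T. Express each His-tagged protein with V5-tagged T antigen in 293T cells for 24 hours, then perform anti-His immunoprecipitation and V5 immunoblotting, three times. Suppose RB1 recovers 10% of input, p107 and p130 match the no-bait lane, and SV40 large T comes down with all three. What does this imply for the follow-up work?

Let's imagine we choose RB1 and later find that p107 or p130 mattered. What could our controls have missed?

One candidate is the host. 293T cells already contain SV40 large T and adenovirus E1A, both of which occupy pocket proteins. Recovering SV40 T shows that our baits are functional, but not that they have vacant pockets. To explain the result, though, these competitors would have to block essentially all the overexpressed p107 and p130 while leaving enough RB1 to capture 10% of input. They bind RB1 well too, and transient expression should supply spare bait. Competition could hide weak binding, but it is unlikely to invent this preference.

We could also lose short-lived complexes during washing, or have much less p107 and p130 on the beads. The SV40 recovery argues against failed baits, and an anti-His reprobe would show whether their amounts are comparable.

So we take RB1 forward as the preferred partner and test whether depleting it rescues growth after T antigen knockdown in Merkel carcinoma cells. We describe p107 and p130 as having no detectable association under these conditions, and revisit them in cells lacking the viral competitors if RB1 rescue is incomplete.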